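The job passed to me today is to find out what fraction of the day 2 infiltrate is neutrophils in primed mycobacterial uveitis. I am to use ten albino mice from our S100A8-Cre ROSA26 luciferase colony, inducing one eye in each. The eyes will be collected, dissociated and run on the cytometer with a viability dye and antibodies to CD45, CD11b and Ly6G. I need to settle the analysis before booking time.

This genotype would worry me if I were comparing light from the two eyes of a living mouse. Used that way, S100A8-Cre gives unreliable acute contrast in this model, and I would ask for LysM-Cre animals.

But my measurement is antibody staining of dissociated cells. Ly6G detection depends on neither where Cre is active nor whether luciferase is working. Whether the imaging trouble comes from skin glow or from an impaired enzyme, it has no route into these data, so the mice we have are suitable.

I will gate on single, live, CD45-positive cells and identify neutrophils as CD11b-positive and Ly6G-positive. The fraction for each inflamed eye is neutrophil events divided by all live CD45-positive events. Single-stain controls will set compensation, and a fluorescence-minus-one tube will help place the Ly6G boundary. I will process fellow eyes alongside, remembering that percentages from very few leukocytes are noisy. I am keeping the colony and the standard panel, and booking the cytometer for day 2.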